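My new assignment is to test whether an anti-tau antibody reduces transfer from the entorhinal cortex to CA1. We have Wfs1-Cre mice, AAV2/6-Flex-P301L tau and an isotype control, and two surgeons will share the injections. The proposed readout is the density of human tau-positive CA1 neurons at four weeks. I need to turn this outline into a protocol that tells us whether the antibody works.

What else could lower a CA1 count? A deeper injection could. Even in Wfs1-Cre mice, going 0.4 mm more ventral shifts spread toward the dentate gyrus. If treated mice were injected deeper, I could mistake placement for protection.

1. I will fix depth and prediction together. At AP −4.85 and ML +3.45 mm from bregma, DV −3.3 should label CA1 and the subiculum while largely sparing the dentate. DV −3.7 should label the dentate, with less in CA1. We therefore need −3.3, using 700 nl at about 3 × 10^11 genome copies per ml.

2. Both surgeons will pilot both depths with a Cre-dependent reporter. I will co-stain for Wfs1 and reelin and see whether axons reach CA1 stratum lacunosum or the dentate molecular layer. The depth effect has little evidence behind it, so this calibration matters, and a different age, volume or serotype would mean repeating it.

3. Each surgeon will inject mice from both treatment groups. A colleague blind to treatment and hippocampal staining will classify every injection from its center and ventral extent. I will compare antibody with control only within a placement class.

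4. I will measure CA1 and the dentate in serial sagittal sections from about 0.9 to 3.2 mm lateral. A soma counts if its human tau signal is at least double that of negative neurons in the same image. Dividing counts by subfield area gives densities, and I will calculate CA1 minus dentate for each mouse. In controls, that should be positive dorsally and perhaps negative ventrally.

5. I will verify transfer. Extra mice taken at one week should have tau mostly confined to entorhinal neurons. Because CA1 also expresses Wfs1, I will look for transgene RNA by in situ hybridization, expecting it in only a small minority of tau-positive CA1 cells after dorsal injection. The dentate lacks Wfs1, so somatic tau there supports transfer.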